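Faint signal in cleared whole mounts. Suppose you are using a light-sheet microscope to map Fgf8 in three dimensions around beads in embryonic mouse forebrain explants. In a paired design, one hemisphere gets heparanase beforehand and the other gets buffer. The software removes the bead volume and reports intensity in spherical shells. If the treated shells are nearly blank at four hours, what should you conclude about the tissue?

Possible cause. The paired beads may no longer be equivalent, even with the same loading and the same embryo. In sectioned forebrain explants, heparanase leaves beads with around half their Fgf8 signal at four hours, while untreated beads stay level. Treated tissue may also retain Fgf8 poorly, and shell intensities alone cannot tell these apart.

Check. Return to the stacks before bead removal. In optical sections, read a thin band at the bead's surface and subtract background. Use specimens stained together and acquired at one exposure, reimaging if the beads saturate. Sources are unequal if treatment shifts this value beyond the spread among explants.

Action. Repeat with separate pairs fixed at one, two and four hours, handling partners together and checking their beads each time. Expect the early picture to differ, since in sections the treated gradient is the brighter one at one hour.

Reporting. Early pairs cannot repair a depleted endpoint, so give its bead loss and state that supply and tissue effects are confounded there. Credit shell differences to the tissue only for times that pass the bead check.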